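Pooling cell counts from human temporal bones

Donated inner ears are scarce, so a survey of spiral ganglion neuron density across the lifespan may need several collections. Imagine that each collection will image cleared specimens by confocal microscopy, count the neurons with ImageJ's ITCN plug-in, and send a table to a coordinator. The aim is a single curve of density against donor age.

Merging the tables directly assumes that ITCN is one program, but there are two downloads. In cleared guinea pig cochleae imaged by confocal autofluorescence, the one with no threshold control exceeds manual neuron counts by roughly 60% on average. The UC Santa Barbara release at threshold 0.1 averages close to them.

Neither figure is established for human tissue, so each collection should compare its output with blind hand counts of the same fields across donors and turns. The coordinator should confirm every table's version and threshold, and have any made differently recounted with Santa Barbara at 0.1 before fitting the curve.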